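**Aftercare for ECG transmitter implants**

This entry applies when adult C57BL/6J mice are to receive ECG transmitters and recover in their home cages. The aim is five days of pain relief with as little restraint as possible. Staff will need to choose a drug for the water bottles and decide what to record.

Most people would reach for meloxicam at 20 mg/kg/day. Even in healthy mice, it misses the estimated therapeutic range by evening, inflames the gut within five days and seriously sickens some, predominantly females.

1. Pilot carprofen, because its levels fluctuate less.
2. Weigh daily and, after day one, sample both sexes at lights-on and lights-off to catch illness and troughs.
3. Score pain, since better relief can't be assumed.
4. Examine the gut, because injury can accompany stable weight.
5. Adopt the regimen if all checks pass, and otherwise revise it.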